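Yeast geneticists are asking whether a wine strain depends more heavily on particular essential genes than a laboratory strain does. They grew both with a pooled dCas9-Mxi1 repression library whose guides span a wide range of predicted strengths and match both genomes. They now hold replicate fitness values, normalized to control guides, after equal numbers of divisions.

Score both the area between curves and the fitted gap at zero guide strength, then report the union of hits.

**1. Why is area insufficient?** Very sensitive genes bottom out in both yeasts with most guides, so averaging hides added sensitivity that only weak guides expose.

**2. How are hits called?** Fit sigmoids without fixing f(0). Bootstrap the mean gap and f_wine(0) − f_lab(0), including replicate variation, and accept either 95% interval excluding zero.

**3. What needs checking?** The benefit in yeast is uncertain, so confirm that several weak guides agree and retest them individually.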